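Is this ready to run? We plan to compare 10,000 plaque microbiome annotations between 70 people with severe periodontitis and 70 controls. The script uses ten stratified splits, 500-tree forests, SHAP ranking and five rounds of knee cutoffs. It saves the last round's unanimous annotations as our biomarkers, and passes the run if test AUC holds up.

Your quality check measures accuracy, but your product depends on agreement between runs. Among correlated predictors, shifting ranks can destroy agreement and leave accuracy untouched, because substitutes are always available.

The script could thus pass a run with no biomarkers at all. And if severe disease is easy to recognize, five rounds may strip out informative annotations that the classifier can manage without.

Revise it before launching. The importance measure can decide whether anything is unanimous, and averaged Gini can be more reproducible than SHAP. Fit 20 forests with different seeds and validation subsets in each training set, and take the knee of their averaged, normalized Gini scores. Labs don't all see the same benefit, so verify it against SHAP's selection frequencies on identical splits. Finally, write out every round's list with its median AUC, and consult earlier rounds whenever the best one retains almost nothing.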